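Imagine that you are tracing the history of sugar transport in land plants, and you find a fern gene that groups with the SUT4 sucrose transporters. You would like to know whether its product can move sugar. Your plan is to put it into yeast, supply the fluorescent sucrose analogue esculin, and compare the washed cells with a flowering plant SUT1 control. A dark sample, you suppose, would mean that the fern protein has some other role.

Before you rewrite any evolutionary history, ask how much substrate you offered. Most people use 1 mM. Yet yeast making potato StSUT4, a working transporter, can look empty at that level and clearly take up esculin at 8 mM. The high-affinity SUT1 control is bright both times, so it gives you no warning.

Does the fern protein share this behaviour? You have to check, all the more because laboratories get differing results. Take 8 mM at pH 5 as your first bet, and lay out one plate with the fern gene, SUT1 and empty vector at both 1 and 8 mM. Repeat those wells with 20 mM sucrose, and again with sorbitol. Divide fluorescence by cell density, always comparing with vector at equal esculin. You are looking for an excess that sucrose cuts by roughly half and sorbitol barely touches.

Darkness throughout the fern wells still calls for checking surface localisation and trying radiolabelled sucrose. But once you see that excess, conclude that the protein transports, and continue at the lowest concentration that shows it.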